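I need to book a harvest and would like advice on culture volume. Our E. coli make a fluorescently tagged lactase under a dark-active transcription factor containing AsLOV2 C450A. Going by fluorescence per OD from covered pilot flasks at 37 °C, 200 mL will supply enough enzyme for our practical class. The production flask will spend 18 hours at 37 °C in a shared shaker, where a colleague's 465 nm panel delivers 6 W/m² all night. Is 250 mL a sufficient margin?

It is sufficient only if you keep the flask dark. C450A protects against brief handling light, but a night of blue illumination can turn the factor off even in a shaken culture. Your flask would receive 6 W/m² × 64,800 s, or about 390 kJ/m², so the covered pilot would no longer predict its yield.

As a first estimate, an exposed culture could make a tenth as much enzyme or less, which a 25% margin cannot cover. That figure is inferred from how strongly heat inactivates these hybrids, and it is uncertain for your construct and flask.

1. Wrap the starter and production flasks in foil, leaving the closures free to exchange air.
2. Confirm that the liquid stays at 37 °C, since warming also lowers output.
3. Grow 250 mL with the same aeration as the pilot.
4. Before harvesting, check that both OD and fluorescence per OD match the pilot.

If you hope to skip the foil in future, first compare small wrapped and exposed cultures over the full 18 hours.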